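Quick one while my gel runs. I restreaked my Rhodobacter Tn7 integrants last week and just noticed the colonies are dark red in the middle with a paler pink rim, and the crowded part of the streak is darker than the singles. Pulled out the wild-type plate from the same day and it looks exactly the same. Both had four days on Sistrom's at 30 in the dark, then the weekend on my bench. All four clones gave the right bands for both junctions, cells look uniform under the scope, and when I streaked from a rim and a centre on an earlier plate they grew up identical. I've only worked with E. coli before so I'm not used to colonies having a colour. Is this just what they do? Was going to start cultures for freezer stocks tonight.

Yes, that's just what they do, so start your cultures tonight.

The colour comes from the carotenoids and bacteriochlorophyll of the photosynthetic apparatus, which Rhodobacter makes whenever oxygen runs low, even in the dark. Colony centres and crowded patches are short of oxygen and turn dark red, while the young, thin rim gets more air and stays pink. A weekend on the bench deepens the contrast. Your matching wild type and your rim and centre restreaks both fit that.

For the stocks:

1. Pick one isolated colony of each clone into about 5 mL of Sistrom's, and include the wild type if you don't have your own stock.
2. Shake at 30 °C until late log or early stationary phase. Expect about two days, so don't worry if they look thin tomorrow morning.
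3. Add sterile glycerol to a final 15 to 25%, mix well and freeze two vials of each at −80 °C.

The liquid cultures will also redden as they get dense, especially in fuller tubes. When you come to compare strains, keep the volume and shaking speed the same, because differences in pigment can affect fluorescence and OD readings.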